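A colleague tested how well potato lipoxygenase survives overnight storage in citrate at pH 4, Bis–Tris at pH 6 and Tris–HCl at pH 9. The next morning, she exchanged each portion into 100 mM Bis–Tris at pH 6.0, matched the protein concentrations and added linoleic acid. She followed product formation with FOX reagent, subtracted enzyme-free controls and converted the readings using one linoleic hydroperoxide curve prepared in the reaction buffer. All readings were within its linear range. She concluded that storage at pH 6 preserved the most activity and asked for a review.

Most people would first put all the readings through a single standard curve, as she did, and here that is correct.

A list of three buffers does warrant a second look. When hydroperoxide enters the FOX reagent in different buffers, or in one buffer at different pH values, equal concentrations can give signals up to about twofold apart despite the excess acid. Had she run the reactions in the storage solutions, she would have needed standards and a blank in each.

However, she exchanged the buffer before the reactions began. Every measured aliquot consequently contained the same product in 100 mM Bis–Tris at pH 6.0, just as her standards did. The storage conditions could affect the enzyme, but they were no longer present to affect color development.

Her calculation of net absorbance divided by the common slope should stand. She can report the initial rates per milligram of protein, with their uncertainty, and name pH 6 Bis–Tris as the best of the three storage solutions tested.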